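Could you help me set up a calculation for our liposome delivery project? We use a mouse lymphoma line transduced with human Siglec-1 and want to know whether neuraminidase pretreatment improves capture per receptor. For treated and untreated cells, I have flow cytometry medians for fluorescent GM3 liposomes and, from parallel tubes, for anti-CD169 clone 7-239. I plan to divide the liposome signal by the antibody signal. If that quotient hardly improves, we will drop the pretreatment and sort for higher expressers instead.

Change the denominator before making that decision. Sialic acids on a cell's own surface mask Siglec-1, and they hinder 7-239 despite its nanomolar binding. Neuraminidase can therefore raise both of your signals without adding any receptor, so your quotient would cancel part of the benefit you want to measure. Clone 7D2 also blocks ligand binding, but it responds little to desialylation and is the better guide to abundance.

1. Divide one harvest between buffer alone and 0.4 U/ml Clostridium perfringens neuraminidase. Incubate for one hour at 37 °C, and verify that the enzyme lowered MAL-II lectin staining.
2. Titrate 7-239 and 7D2 on both preparations. A plateau on sialylated cells may still leave receptors unlabeled.
3. Stain each preparation with 7-239, 7D2 and liposomes in separate tubes, since probes can inhibit or enhance one another. Include background controls.
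4. Subtract background from every median. For each probe, calculate R = treated signal / buffer-only signal.
5. Estimate the change in capture per receptor as R(liposomes) / R(7D2). This is the number your decision needs.
6. Calculate R(7-239) / R(7D2) as an uncalibrated index of unmasking. A value repeatedly above one, with 7D2 nearly steady, supports better access to a similar receptor pool.
7. Confirm that liposome binding rises and that blocking Siglec-1 prevents it.

If both antibodies brighten substantially, measure surface receptor by biotinylation and immunoblotting before using either as a denominator. Even 7D2 is an approximate reference, and the evidence for these clones is limited to one overexpressing line, so repeat the experiment on independent harvests.

If specific capture relative to 7D2 rises reproducibly, the pretreatment is helping, even when capture relative to 7-239 looks flat.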